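Does a label mean the same thing at every age? In fly ovaries, one genetic system turns mutant follicle cells green. From egg chamber stage 6, normal cells can glow too, probably because the activator overwhelms its repressor. Counting them makes a severe defect look mild. A label that is exclusive at one stage may include bystanders at another.

**Exercise**

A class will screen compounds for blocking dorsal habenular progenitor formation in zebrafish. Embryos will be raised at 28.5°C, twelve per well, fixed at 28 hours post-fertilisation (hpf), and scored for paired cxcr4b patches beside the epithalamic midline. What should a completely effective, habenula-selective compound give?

**Solution**

As in the ovary, one signal defines the cells, so other cells carrying it at that age will dilute any effect. Here cxcr4b replaces green fluorescence, and pineal projection neurons are the bystanders, although they express the gene naturally and the trouble comes from looking too early. Expect two normal-looking patches, and a good compound discarded.

At 28 hpf those patches are mainly pineal and can survive complete habenular loss. Even untreated habenulae show at most a few positive cells, on the left. Fix at about 36 hpf instead, check that essentially all controls have habenular signal, and score each side separately from the pineal. Confirm hits with brn3a at 48 hpf.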